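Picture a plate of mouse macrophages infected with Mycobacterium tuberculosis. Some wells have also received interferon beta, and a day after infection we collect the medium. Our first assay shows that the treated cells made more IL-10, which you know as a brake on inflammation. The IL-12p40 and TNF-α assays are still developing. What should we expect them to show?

These readings come from cells that met two signals, and the interval between them matters. Interferon arriving with the bacteria lowers both cytokines. Arriving eight to twelve hours earlier, it raises them. IL-10 climbs in both cases, so it cannot answer our question. Ask when the interferon went in, and predict from that. Deleting its receptor needs a third prediction, because without IFN-γ that also lowers both. Evidence for the reversal is narrow, so check it by staggering additions, infecting together, and dividing each treated value by infection alone.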